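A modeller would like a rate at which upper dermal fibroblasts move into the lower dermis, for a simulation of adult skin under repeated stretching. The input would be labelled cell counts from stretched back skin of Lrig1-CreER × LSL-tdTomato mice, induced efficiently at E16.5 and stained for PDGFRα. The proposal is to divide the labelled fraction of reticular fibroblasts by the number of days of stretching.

That quotient would count baseline label as movement. Even unstretched, these adults have labelled dermal sheath, reticular fibroblasts and occasional Sca1+ adipocyte layer cells.

Define F as tdTomato+ PDGFRα+ cells over all PDGFRα+ cells, per mouse and compartment, with sheath separate. Then stretched F = background + induced baseline + stretch effect.

About three never-induced mice, matched for genotype, age and hair cycle, supply the first term. Identically induced, sham-handled mice supply the first two together. Score every compartment, and give the modeller stretched F minus sham F as the change to explain.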